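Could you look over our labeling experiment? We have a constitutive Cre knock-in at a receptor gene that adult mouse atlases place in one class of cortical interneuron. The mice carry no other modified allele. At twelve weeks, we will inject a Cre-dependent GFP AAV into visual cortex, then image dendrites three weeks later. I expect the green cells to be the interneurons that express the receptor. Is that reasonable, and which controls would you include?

Start from when the loxP target arrives: yours enters at twelve weeks, so only adult Cre can switch it on. An inherited reporter would also record embryonic activity. That is the likely reason BCMA-Cre labels whole mice, since Tnfrsf17 flickers on in 4- to 8-cell embryos although its direct reporter marks only antibody-secreting cells in adults. For such a cross, you would review each stage through early post-implantation development.

Your embryos had nothing to recombine, so go ahead. Inject Cre-negative littermates to measure vector leak, and confirm receptor transcripts in the green cells.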